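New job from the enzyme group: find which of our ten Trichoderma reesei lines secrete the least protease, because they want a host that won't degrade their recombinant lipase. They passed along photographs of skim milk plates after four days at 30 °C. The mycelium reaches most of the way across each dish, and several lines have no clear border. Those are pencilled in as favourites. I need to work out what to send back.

I can't trust those zeros yet. A quick spreader can bury its clearing as it goes, so I could end up recommending a heavy secretor. Younger plates might tell me just as little, with so little enzyme built up. I need the colony to stand still while its protease keeps digesting, and refrigeration should allow that.

I'll spot about 1,000 conidia on replicate, equally deep plates of one nitrate-free medium. The Aspergillus oryzae schedule is 3 days at 30 °C, then 7 days at 4 °C, protected from drying. I'll probably need a shorter growth phase to leave open agar.

I don't know that it transfers to Trichoderma, so I'll mark the edges on a pilot set and photograph them during the hold. Continued spreading would rule it out. A known producer must also clear past its mark, and sterile agar must stay milky.

Then every line gets identical timing, and I'll report colony diameter C, clearing diameter H and (H − C)/2. Apparent negatives still need supernatant assays under production conditions before I recommend one.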